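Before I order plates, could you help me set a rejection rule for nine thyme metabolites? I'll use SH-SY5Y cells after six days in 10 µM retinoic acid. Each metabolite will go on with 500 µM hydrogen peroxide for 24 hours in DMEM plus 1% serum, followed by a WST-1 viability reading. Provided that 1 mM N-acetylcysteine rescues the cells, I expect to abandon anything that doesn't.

Your rule would throw away carnosic acid. In these cells it scores negative in your medium but protects in Neurobasal/B27, where the same peroxide dose costs about twice as much viability. N-acetylcysteine works in both and cannot warn you. Whether DMEM hides protection or just leaves too little damage to rescue is unsettled, so vary medium and dose.

1. A day before dosing, divide the cultures between high-glucose DMEM with 1% fetal bovine serum and serum-free Neurobasal-A with 0.4% antioxidant-free B27, both containing antibiotics.
2. Give several peroxide doses around 500 µM for 24 hours with vehicle, metabolite, 5 µM carnosic acid or 1 mM N-acetylcysteine. Include vehicle-only, compound-only and cell-free wells in each medium.
3. Read WST-1 and LDH leakage. Percent protection is 100 × (compound with peroxide − peroxide alone) / (uninjured vehicle − peroxide alone).
4. Compare media at equal injury, with confidence intervals.

If carnosic acid still does better in Neurobasal, judge negatives there. If harsher injury reveals similar rescue in DMEM, use DMEM with more peroxide. If it fails in both, check its stock and the injury level. Keep every metabolite that protects in either medium.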